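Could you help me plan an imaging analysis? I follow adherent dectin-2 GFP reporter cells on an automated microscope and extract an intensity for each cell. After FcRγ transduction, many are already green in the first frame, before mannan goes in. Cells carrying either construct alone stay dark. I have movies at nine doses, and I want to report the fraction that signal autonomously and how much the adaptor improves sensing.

Counting those green cells as autonomous would probably overstate ligand-independent signaling. They have been touching glycans since plating, and extra FcRγ can turn weak dectin-2 binding to mammalian high-mannose structures into visible output.

Set up equally dense wells with 25 mM mannose, 25 mM galactose or no supplement. Wait two days, then image after 16 hours of mock treatment, keeping the sugars present. Adding mannose just before filming would miss the effect because GFP decays slowly. Include a response independent of dectin-2 to catch metabolic suppression.

If only mannose darkens the cells and that control holds, report likely self-recognition. This explanation has limited support across cell types, so your controls matter. They cannot separate glycans on the same cell, neighbors or serum, or prove that remaining green cells are autonomous.

For sensing, bin endpoint intensities and maximize their mutual information with dose over dose probabilities. Extrapolate against inverse cell number, and check that shuffled labels give nearly zero bits. Compare lines on that capacity, which can fall despite brighter images and a lower EC50.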